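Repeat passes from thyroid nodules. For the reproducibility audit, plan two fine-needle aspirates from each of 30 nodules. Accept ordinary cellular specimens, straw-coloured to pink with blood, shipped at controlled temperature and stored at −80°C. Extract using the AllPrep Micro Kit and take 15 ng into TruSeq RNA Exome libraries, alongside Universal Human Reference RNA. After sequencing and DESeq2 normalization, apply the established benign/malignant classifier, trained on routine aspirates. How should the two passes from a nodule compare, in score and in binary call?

I'll start with the needle, since it collects blood as well as follicular cells, and one pass may be bloodier than its partner. Could that RNA move the score? Whole blood yields roughly a few nanograms per microlitre, and a pink specimen probably contains only a few microlitres or less, against tens to hundreds of nanograms from a cellular aspirate. To overwhelm the thyroid signature, blood would probably have to supply much or most of the RNA. I can imagine that in a dark red, poorly cellular sample, but it is unlikely in these, and a classifier trained on routine aspirates has already encountered ordinary blood admixture.

Then I follow the handling. Prompt preservation and storage at −80°C limit degradation, the lysis buffer inactivates RNases, and the AllPrep columns remove most DNA and wash away haem that could inhibit enzymes. Exome capture tolerates moderate fragmentation. Any globin reads mainly cost depth, and DESeq2's median-based scaling resists a few abundant transcripts. I don't see a step likely to push two passes far apart.

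The needle also samples a different bit of the nodule each time. Different proportions of follicular cells, lymphocytes and stroma will add real variation that the reference RNA cannot show. An occasional heterogeneous nodule could give a large discrepancy, but usually both passes will sample the same dominant cell population, making their difference small beside the separation between clearly benign and clearly malignant profiles.

I expect closely correlated scores and the same binary call for the large majority of the 30 pairs. Scatter should be somewhat greater than between repeat libraries from one extract, and the few discordant calls should mostly involve nodules near the cutoff. The plan is reasonable as it stands.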